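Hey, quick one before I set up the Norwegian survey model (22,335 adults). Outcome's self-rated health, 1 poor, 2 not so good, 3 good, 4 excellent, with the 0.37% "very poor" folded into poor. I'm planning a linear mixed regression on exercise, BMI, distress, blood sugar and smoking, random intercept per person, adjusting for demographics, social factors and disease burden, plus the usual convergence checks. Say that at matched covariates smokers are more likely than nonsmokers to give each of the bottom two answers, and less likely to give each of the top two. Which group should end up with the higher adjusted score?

Let's write the expected score as 1 plus three probabilities: scoring at least 2, scoring at least 3, and scoring 4. Smokers answer poor more often, so their first probability is lower. They give each of the top two answers less often, so their second and third are lower too. All three differences point the same way.

Now we ask whether the coding treats the groups differently. Folding very poor into poor may flatter smokers more, so that error needn't cancel. But it moves only 0.37% of answers by one step, and smokers still have more answers in the merged category. It can trim the gap without reversing it. Likewise, the steps between categories may be unequal, but that only puts different positive weights on our three differences, leaving the sign intact.

We might also worry that smokers differ in age, BMI or disease burden. Your comparison is already at matched covariates, though, and the model adjusts for those. Reversal would take serious misspecification, which nothing here suggests.

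So nonsmokers should have the higher adjusted score. With nonsmokers as the reference, we expect a negative smoking coefficient.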